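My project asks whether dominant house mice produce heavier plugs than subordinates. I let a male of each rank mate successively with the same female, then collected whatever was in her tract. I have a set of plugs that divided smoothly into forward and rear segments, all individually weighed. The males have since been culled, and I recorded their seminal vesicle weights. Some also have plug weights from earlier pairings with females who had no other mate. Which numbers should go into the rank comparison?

Use seminal vesicle mass, provided it predicts plug mass in your earlier single pairings. If it does not, rely on those pairings alone or collect more with new males. A smooth division does not establish ownership: the forward segment may combine both ejaculates, making the rear one an underestimate of the later male's plug. Archive the segment measurements, treat both individual masses as unmeasurable, and state how many matings this affects. Support for this caution is modest and comes from bank voles, so confirming mixing in your mice would take isotope labelling.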